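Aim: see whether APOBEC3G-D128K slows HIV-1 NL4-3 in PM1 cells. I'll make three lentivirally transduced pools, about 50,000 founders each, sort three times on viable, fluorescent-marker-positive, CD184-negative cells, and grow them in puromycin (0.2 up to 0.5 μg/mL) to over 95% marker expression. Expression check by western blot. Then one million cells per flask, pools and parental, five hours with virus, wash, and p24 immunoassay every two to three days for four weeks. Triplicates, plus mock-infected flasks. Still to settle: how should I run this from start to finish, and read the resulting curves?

Let's begin with what p24 responds to. It measures capsid in the medium, so anything that limits entry, production or spread lowers it. What would we see if D128K did nothing at all?

Here the sorting matters. CD184 is CXCR4, the coreceptor NL4-3 needs. Three rounds of sorting for CD184-negative cells would select pools that the virus enters poorly, while the parental cells keep their receptor. Expression might recover during expansion, but we can't assume so, and even a twofold entry deficit compounds to roughly thirtyfold over five rounds. We would see flat or delayed curves in all three pools with a completely inactive transgene. Neither the western blot nor the mock flasks would expose that.

Leftover inoculum also gives p24, but that is a small, declining background, which we can track from a sample taken after washing.

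So we should drop the CD184-negative gate and sort on viability and the fluorescent marker, remaking any pools already sorted that way. Alongside them we make empty-vector pools, and ideally wild-type APOBEC3G pools, with identical sorting and puromycin selection. Once they exceed 95% marker expression, we confirm the protein, comparable growth, and matched surface CD4 and CXCR4. We then give one million cells per flask the same low inoculum for five hours, wash, take a baseline, and sample every two to three days for four weeks with identical splitting, tracking viability and marker retention.

With entry matched, real restriction should show similar first-round infection followed by a delayed or suppressed p24 rise relative to empty vector, supported by G-to-A hypermutation in viral DNA. Overlapping curves mean no detectable benefit, and a late rise could reflect incomplete restriction or transgene loss. As currently planned, low curves could not be credited to D128K.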